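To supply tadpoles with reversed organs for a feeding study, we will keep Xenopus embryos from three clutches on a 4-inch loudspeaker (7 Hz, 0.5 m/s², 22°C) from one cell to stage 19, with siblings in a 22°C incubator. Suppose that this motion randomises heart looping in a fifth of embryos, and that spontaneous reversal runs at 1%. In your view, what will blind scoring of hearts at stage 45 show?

The count starts with the fifth of embryos whose looping is randomised. A heart that has lost its directional cue still loops normally about half the time, so 100 treated embryos give roughly 10 reversed hearts from the 20 affected, plus 0.8 from the other 80. The remaining affected embryos are scored as normal. Although shaking ends at stage 19, before the heart loops, the resulting direction persists and is readily visible at stage 45.

Some embryos will die or become too oedematous to score along the way. Selective loss could lower the percentage, but halving it would require losing over half of the reversed animals while sparing the rest. That is unlikely with such gentle motion, roughly 0.05 g and a quarter of a millimetre in amplitude, and reversed looping is itself compatible with survival to this stage.

The loudspeaker also produces a magnetic field that the incubator siblings do not experience. To change the count, this would have to reverse several percent of additional hearts, and there is little reason to expect that from a weak stray field. Separating field from motion would matter for a claim about mechanism, but hardly for supplying tadpoles.

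Blind scoring should therefore show reversed hearts in about 11% of vibrated tadpoles, against about 1% of their siblings. Roughly nine or ten scorable tadpoles must be reared for each reversed heart needed. Because heart and gut can reverse independently, gut coiling should also be checked when choosing animals for the feeding study.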